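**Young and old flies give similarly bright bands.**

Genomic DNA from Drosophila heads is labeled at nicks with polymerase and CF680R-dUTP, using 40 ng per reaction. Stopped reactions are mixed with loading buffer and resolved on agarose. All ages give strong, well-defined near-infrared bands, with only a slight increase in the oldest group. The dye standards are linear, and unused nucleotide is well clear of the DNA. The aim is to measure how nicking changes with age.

**Likely cause:** Fluorescent impurities from the nucleotide stock may be sharing the genomic band's position. They raise apparent incorporation and flatten fold changes even when the standards look perfect. This is expected with CF680R-dUTP and depends on the batch with Atto680-dUTP.

**Fix:** Repeat the labeling and apply all stopped reactions, controls included, to P30 gel-filtration spin columns. Load the flow-through and measure its DNA content, since losses differ between columns.

**Check:** Prepare one control without DNA and another without polymerase, leaving the dye amount unchanged. Compare each with and without column treatment. Signal at genomic height in the DNA-free lane confirms the cause. Treated controls should show almost nothing, and need further purification if they remain bright.

**Recalculate:** Dye per microgram equals (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms of band DNA). Regard the earlier incorporation figures as upper limits. If controls are clean and constant-mass mixtures of damaged and control DNA respond linearly, the small age effect may be real.

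**Limits:** The impurities are uncharacterized. Use the same controls to assess other dyes, suppliers or gel types.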